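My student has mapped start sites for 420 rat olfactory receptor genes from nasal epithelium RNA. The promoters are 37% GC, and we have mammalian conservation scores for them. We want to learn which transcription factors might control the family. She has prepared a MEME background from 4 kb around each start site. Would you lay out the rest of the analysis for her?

Have her prepare a second background from all rat promoters before she runs anything. Homeodomain sites matter in olfactory receptor promoters, and they are short and AT-rich. Against equally AT-rich surroundings, MEME can overlook them even when they are conserved and enriched. A genome-wide promoter model can bring them into view.

1. She should thin out recent duplicates, whose shared ancestry can mimic shared regulation, and analyze the first 200 upstream bases before extending to 500.
2. She should run MEME once per background with matching settings, add Weeder, and combine all candidates. This is the decisive step. The local run stays because generic backgrounds can miss motifs too.
3. She should then mask the leading motif and repeat, with the same amount masked in controls. Masking alone is unlikely to expose homeodomain sites under the local model.
4. Next comes a scan with her candidates and known matrices, including homeodomain ones. A looser cutoff is justified only if it raises the peak near the start site with little gain farther away.
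5. Finally, three tests separate likely sites from compositional artifacts, each corrected for the number of motifs. The first is a one-sided binomial test of k proximal hits against m hits in the equal-sized window just upstream, with k + m trials and probability 0.5. The second uses 10,000 dinucleotide-preserving shuffles, where enrichment is observed hits over mean shuffled hits and p is the proportion of shuffles with at least as many. The third is a one-sided rank-sum test for higher conservation in sites than elsewhere in the promoters.

Motifs passing all three come first. She should still plot the rest, because a tightly positioned element such as a TATA box can fail a window comparison. No best background or Markov order is established, so recovery of the family's known motifs is her check on the settings.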